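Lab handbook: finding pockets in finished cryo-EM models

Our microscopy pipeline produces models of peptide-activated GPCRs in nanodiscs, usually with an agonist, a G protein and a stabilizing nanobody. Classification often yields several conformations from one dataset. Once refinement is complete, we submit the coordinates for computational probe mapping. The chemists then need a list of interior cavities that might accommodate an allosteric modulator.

1. Keep only the seven-helix domain and complete its side chains, so probes avoid partners and false cavities.
2. Run FTMap and FTSite on every conformation, because scores vary with shape.
3. **List pockets ranking in either program's top three in any model.** Do not demand FTMap's usual 16 clusters. That figure belongs to soluble proteins, whereas GPCR allosteric pockets can bind potent compounds with roughly half as many, probably partly because other sites compete for probes. No lower cutoff is validated.
4. Before dropping a cavity, total its hot spots with centers within about 5 Å and rerank, since its signal may be divided. Evidence for this step is limited.
5. Superimpose agonists and lipids, because their sites often come first.
6. Test relatives with known modulators, looking for a hot spot within 5 Å of the deleted ligand. Admit lower ranks if you miss them.
7. Tell the chemists that listed pockets need experimental confirmation, and that membrane-facing sites remain open because neither program handles them reliably.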